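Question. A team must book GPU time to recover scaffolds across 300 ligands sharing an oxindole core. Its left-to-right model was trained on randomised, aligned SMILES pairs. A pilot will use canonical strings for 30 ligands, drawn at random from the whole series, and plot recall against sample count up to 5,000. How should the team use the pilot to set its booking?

Model answer. A hand-picked, unrepresentative pilot is the familiar danger, but random selection deals with that.

The estimate also rests on a yield measured under one incidental ordering of the input. When a model learns from pairs whose beginnings coincide, early content probably gets carried over while later content gets reworked, so ordering affects how many samples are useful.

With a substituent often leading, much of this pilot may be spent altering the oxindole. The curve would run low, prompting the team to overbook or to abandon an achievable target.

The inputs should be rewritten core first before any budget is fixed. For each ligand, select a shuffled, non-canonical SMILES that starts with the oxindole and completes it as early as possible. Pilot these beside the canonical strings, excluding each input's own scaffold from recall. If retention and recall rise as expected, base the booking on the core-first curve and its run time, allowing thousands of samples per ligand, since recall may still be climbing at 5,000.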